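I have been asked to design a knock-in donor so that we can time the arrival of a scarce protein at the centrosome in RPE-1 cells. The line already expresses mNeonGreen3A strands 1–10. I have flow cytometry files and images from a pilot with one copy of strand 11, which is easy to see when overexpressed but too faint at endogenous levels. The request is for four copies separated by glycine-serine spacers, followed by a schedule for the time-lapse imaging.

A faint label will make arrival look late, so the schedule depends on the tag. I cannot count on four native copies, which would be only about a third brighter than one. The repeats probably stick together through their hydrophobic residues, even with spacers and spare large fragment. Our pilot cannot reveal this, because a single strand has no neighboring repeat. I will redesign the unit before ordering the donor.

1. I will model the array alone to look for contacts between repeats, then inspect the assembled barrel. The final aspartate and two methionines contribute little to the fold, and those methionines join the predicted hydrophobic cluster.

2. The essential edit is to cut those three residues from every repeat, keeping positions 1–13. I will make versions ending in one or two added aspartates, which may make neighbors repel, each with and without tyrosine replacing phenylalanine 12. The five-residue spacers stay.

3. I will fuse each array to histone H2B, since unfused arrays are dim. If synthesis fails, I can double the repeats by successive BglII/BamHI ligations.

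4. I will screen them as four-copy arrays beside the native array, with matching single tags and intact protein as controls. Each tag transcript will carry a reference fluorophore, and the large fragment will have another marker. Transfections get a fourfold excess of large-fragment plasmid at constant total DNA.

5. In marker-positive cells, I will calculate B as the median ratio of split signal to reference signal, and gain as B(4)/B(1). I must also compare B with intact protein, because a weak single tag inflates the gain.

6. I will confirm that the emission spectrum is unchanged and look for aggregates in highly expressing cells, since a clump could pass for a centrosome.

Self-association is only inferred from a structure prediction, so measured array brightness will decide what goes into the donor. Then I can set exposures and frame intervals.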